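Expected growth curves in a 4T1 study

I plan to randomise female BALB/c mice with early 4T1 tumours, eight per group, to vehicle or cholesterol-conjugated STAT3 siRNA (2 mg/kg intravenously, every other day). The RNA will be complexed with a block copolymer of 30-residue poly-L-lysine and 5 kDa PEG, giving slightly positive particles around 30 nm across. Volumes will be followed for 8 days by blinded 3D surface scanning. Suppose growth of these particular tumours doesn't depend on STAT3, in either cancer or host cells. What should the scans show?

If neither the cancer cells nor the host cells need STAT3 to support growth, even efficient silencing will leave tumour expansion unchanged. Any difference from vehicle would have to come from something else in the formulation, so it is worth asking whether the polymer, cholesterol or RNA could slow growth by itself.

The amounts are small. A 20 g mouse receives about 40 µg of siRNA per injection, roughly four times during the study. The cholesterol tag contributes around 1 µg per dose, which is negligible beside the cholesterol already circulating. At the modest charge ratio suggested by slightly positive particles, the polymer dose is probably a few milligrams per kilogram. Polylysine can damage membranes, but that is mainly a problem with long, free chains at high exposure. These chains are short, largely bound to RNA and shielded by PEG, so direct tumour killing or illness severe enough to restrict growth is unlikely.

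The RNA could provoke some innate immune signalling, depending on its sequence and chemical modification. To change the curves, however, that response would have to be strong and sustained enough to restrain an aggressive, poorly immunogenic tumour within eight days. A short duplex is a weak trigger for the sensors of long double-stranded RNA, and nothing described suggests a strongly immunostimulatory sequence. A substantial effect is therefore unlikely at this dose. Randomisation and blinded scanning also leave little room for a systematic measurement difference.

The scans should show tumours growing steadily in both groups, probably reaching several times their starting volume, with closely overlapping curves. Individual mice will vary, and the means of eight animals will not match exactly, but you should expect no meaningful difference in growth rate or day 8 volume between siRNA and vehicle.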